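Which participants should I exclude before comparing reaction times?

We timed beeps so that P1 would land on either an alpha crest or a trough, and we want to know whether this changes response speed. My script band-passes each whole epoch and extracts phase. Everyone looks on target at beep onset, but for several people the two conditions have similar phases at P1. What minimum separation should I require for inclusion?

Exclude nobody on those P1 values. Zero-phase filtering can make opposite conditions nearly coincide within 60 ms, probably by spreading later evoked activity backward, even with accurate targeting. You could be discarding your strongest responders.

Base inclusion on onset accuracy, and recompute both phases causally. Fourier transform raw data ending at each time, zero negative frequencies and double positive ones. Multiply by a causal band-pass filter's complex response (0.75 to 1.25 times individual alpha frequency), invert, and read the final angle. Expect near opposition at P1, although this lagging estimate mainly reflects the rhythm before the beep.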